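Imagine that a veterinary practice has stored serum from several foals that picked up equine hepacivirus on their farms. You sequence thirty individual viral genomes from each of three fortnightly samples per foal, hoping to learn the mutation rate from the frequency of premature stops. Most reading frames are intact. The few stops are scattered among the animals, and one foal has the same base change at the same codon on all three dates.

That stop on three dates is what should catch your eye. Counting every broken genome assumes that each is a dead end, freshly made in the last round of replication. Yet ordinary polymerase errors would hardly ever create the same stop twice among ninety genomes. You are probably looking at a family. Intact viruses may be supplying its missing proteins, although that explanation is inferred. You can check the kinship by looking for other mutations the genomes share.

Before merging anything, look for host editing, especially excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Such sites can be hit repeatedly, so they need a separate rate and evidence of descent before merging. Be suspicious, too, of a stop found in many foals.

Then pool each foal's dates and count each remaining distinct stop once per founder lineage. Our three sightings become one event. Multiply the event total by three, since each base has three alternatives, and divide by all the stop-creating substitutions available across all scored genomes. Give an exact confidence interval, with the uncollapsed result beside it.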